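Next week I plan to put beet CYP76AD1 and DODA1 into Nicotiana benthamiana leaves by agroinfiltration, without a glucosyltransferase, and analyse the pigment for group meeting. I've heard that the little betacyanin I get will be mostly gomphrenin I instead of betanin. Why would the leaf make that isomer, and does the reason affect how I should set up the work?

Probably a host enzyme attaches glucose at position 6, whereas betanin has it at 5. It might be a flavonol glucosyltransferase that also accepts betanidin, or an enzyme might glucosylate cyclo-DOPA before the pigment forms.

My job is the same in either case. I should expect gomphrenin I, but I can't show it from m/z 551.1 and a 538 nm maximum, since betanin has both. I'll get standards of the two isomers, make sure they separate, and match my peak by retention time. Wherever I want betanin, I'll co-express the 5-O-glucosyltransferase Db5GT.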